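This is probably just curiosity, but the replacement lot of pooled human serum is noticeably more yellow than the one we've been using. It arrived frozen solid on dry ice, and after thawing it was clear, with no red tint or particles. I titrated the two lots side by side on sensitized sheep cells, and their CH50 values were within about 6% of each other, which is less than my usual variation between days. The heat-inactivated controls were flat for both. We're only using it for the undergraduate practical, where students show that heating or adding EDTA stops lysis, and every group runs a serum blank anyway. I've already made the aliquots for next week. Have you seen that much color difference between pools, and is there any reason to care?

That much color variation is normal between serum pools, and there's no reason to care for this practical. The yellow comes mostly from bilirubin and dietary carotenoids, which vary from one set of donors to another.

You've also done the test that matters. The CH50 values agree within your usual variation, the heated controls are flat, and clear serum with no red tint gives no hint of troublesome hemolysis or contamination. The extra pigment may add a little absorbance if you read near 415 nm, but each group's serum blank will subtract that, provided it's at the same dilution as their samples.

Go ahead with the aliquots you've made, at your usual dilution. Keep them at -80°C until the day, then thaw them quickly and hold them on ice for the class.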